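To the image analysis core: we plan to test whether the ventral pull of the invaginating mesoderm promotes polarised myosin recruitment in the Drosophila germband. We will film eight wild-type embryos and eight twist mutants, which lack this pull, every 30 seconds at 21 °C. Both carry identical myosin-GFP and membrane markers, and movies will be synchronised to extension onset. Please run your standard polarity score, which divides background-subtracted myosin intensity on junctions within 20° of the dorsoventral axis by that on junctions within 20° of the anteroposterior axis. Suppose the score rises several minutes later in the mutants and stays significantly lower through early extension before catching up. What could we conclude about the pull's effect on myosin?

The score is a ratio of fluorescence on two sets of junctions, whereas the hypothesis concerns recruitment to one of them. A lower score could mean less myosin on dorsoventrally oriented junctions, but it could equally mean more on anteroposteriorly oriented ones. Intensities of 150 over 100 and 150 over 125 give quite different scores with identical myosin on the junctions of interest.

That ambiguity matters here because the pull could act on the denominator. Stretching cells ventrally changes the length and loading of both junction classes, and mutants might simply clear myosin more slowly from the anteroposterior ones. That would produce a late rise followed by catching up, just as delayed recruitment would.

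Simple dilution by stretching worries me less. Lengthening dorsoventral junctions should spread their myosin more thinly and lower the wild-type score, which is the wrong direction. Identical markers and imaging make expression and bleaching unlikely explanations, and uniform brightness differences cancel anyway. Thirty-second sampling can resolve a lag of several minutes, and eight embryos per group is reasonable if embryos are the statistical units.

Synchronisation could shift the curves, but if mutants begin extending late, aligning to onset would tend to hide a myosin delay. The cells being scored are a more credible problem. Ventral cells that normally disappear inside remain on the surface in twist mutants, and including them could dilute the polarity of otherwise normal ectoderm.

Even in matched cells, though, would the same junctions fall into each set? Membership depends on angle, and a ventral pull turns oblique junctions towards the dorsoventral axis. If the myosin-rich ones start out tilted, the pull could carry them into the numerator without adding any myosin. Mutants with equally polarised but poorly aligned cells would score lower until their junctions came into line. Plotting the two intensities separately would keep this ambiguity, because both are still selected by angle.

How much rotation contributes cannot be worked out from the design. Evidence on whether tension recruits myosin is mixed, so it needs checking in these embryos.

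I would conclude only that polarity along the body axes appears later in the mutants, and I am confident that this does not establish extra recruitment. To test recruitment, I would fit each ectodermal cell's junction intensity against angle with a curve that repeats every 180°, taking its amplitude before averaging across cells. I would compare that amplitude and its rate of rise between genotypes, and analyse the direction of the peak separately. Similar amplitudes with different directions would point to alignment, while a faster rise in wild-type amplitude would support an effect on recruitment.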